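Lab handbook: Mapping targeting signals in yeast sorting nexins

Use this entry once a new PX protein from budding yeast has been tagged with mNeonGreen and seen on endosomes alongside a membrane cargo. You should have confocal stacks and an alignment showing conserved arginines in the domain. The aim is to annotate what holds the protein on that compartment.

The usual shortcut, mutating those arginines together, can remove protein association too and exaggerate lipid dependence.

1. Substitute each arginine separately, because their jobs may differ. In mammalian TKS5, R42A eliminates detectable lipid binding but largely spares MT1-MMP association and endosomal targeting, while R93A does the reverse.
2. Assay every variant domain for lipid binding and partner co-immunoprecipitation, including the cargo, because alignments cannot assign function.
3. Quantify endosomal fluorescence at matched expression. Attribute losses to lipids only for lipid-defective variants that retain their partners, since otherwise either input could be responsible.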